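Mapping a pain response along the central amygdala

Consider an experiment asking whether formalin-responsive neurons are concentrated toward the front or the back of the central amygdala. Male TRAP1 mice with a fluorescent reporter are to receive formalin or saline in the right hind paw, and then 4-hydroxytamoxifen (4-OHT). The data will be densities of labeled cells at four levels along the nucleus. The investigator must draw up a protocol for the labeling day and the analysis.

Labeling caused by a paw injection falls away sooner than labeling caused by formalin. In male TRAP1 mice, saline alone raises central amygdala labeling when 4-OHT follows at two hours. When it follows at five, saline labeling is close to that of unstimulated animals, yet formalin labeling is still well above it. The persistence likely reflects continued amygdala activity during sensitization.

It follows that the delay should be chosen for contrast over saline. Aiming at peak Fos risks permanently marking cells that respond to any injection, and their positions would become part of the map. Shortening the delay to one hour probably carries the same problem, though its size there is unknown.

The following procedure is workable.

1. Allocate mice randomly to formalin and saline, and accustom them to the injection posture for five days.
2. Inject the paw without anesthesia, using the same volume in both groups. Record each animal's time.
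3. Prepare 4-OHT fresh at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80.
4. Five hours after each paw injection, give 50 mg/kg intraperitoneally, equal to 10 µL per gram of body weight. A mouse injected at 9:00 is dosed at 14:00, and one injected at 9:20 is dosed at 14:20. This is the step that most affects the result, and it applies equally to the saline group.
5. Allow a uniform period for reporter expression, then fix and section the brains.
6. Count the four levels blind to treatment, and divide each count by the area sampled.

In the analysis, the mouse is the replicate and the four levels are repeated measurements within it. Compare formalin with saline at each level, and locate the response where formalin most exceeds its five-hour saline control.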